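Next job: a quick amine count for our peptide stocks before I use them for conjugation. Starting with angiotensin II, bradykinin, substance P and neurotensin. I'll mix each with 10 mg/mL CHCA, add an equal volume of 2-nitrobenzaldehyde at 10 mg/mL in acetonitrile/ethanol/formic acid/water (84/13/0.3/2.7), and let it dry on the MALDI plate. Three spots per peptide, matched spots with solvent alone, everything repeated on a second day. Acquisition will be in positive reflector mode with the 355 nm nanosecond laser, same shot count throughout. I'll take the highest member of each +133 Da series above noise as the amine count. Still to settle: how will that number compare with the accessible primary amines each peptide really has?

The sequences set the expected counts. Angiotensin II (DRVYIHPF) and bradykinin (RPPGFSPFR) each have a free N-terminus and no lysine. Substance P (RPKPQQFFGLM-NH2) has its N-terminus and one lysine, while its C-terminal amide does not count. Neurotensin (pELYENKPRRPYIL) has an N-terminus blocked as pyroglutamate, leaving one lysine. A +133 Da step corresponds to adding 2-nitrobenzaldehyde (151 Da) with loss of water, and the 355 nm laser is suitable for activating the reagent.

Overcounting would occur if the activated reagent also attached to other groups, such as arginine, histidine or tyrosine. Because the highest peak sets the count, even a few percent of an extra adduct could matter. However, primary amines are much better partners for a stable condensation product. Arginine's guanidinium remains protonated and poorly nucleophilic, amides are unreactive, and histidine and tyrosine side chains cannot form the corresponding imine-type product. A noncovalent cluster with intact reagent would appear at +151 Da, outside the series. The panel also tests this directly, since side reactions would give a second step on bradykinin, with its two arginines, or on angiotensin II, with its tyrosine and histidine.

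Undercounting would occur if labelling were too incomplete to show the final step. The reagent solution is about 66 mM, a large excess over usual MALDI peptide loadings, and these short peptides do not bury their amines. The fully labelled form also only needs to be detectable. As a rough illustration, 30% labelling at each site would leave about 9% of substance P doubly tagged, which should be readily visible.

The counts should therefore match the accessible primary amines: one for angiotensin II, one for bradykinin, two for substance P and one for neurotensin. The highest members should lie near m/z 1179.6, 1193.6, 1613.8 and 1805.9, respectively, and be absent from the solvent-only spots. Remaining unlabelled or partly labelled peaks are expected and do not imply blocked amines in the stocks.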